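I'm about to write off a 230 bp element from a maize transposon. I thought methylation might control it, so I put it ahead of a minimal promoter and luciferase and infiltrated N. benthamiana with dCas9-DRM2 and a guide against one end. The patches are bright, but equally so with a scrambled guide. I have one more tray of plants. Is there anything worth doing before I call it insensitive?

Spend that tray on taking methylation away. Your bright patches could reflect an element that needs methylation and has already received it from the leaf. DRM2 would then change nothing, however important the mark is.

Use dCas9 carrying the catalytic domain of human TET1. Design guides for the middle and the other end, and run all three separately, as your present guide may miss the relevant cytosines. Combine each, plus the scrambled guide, with active TET1, dead TET1 and plain dCas9, keeping comparisons on the same leaf. Include minimal-promoter-only and methylation-independent reporters, which should not respond.

Calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1), and test whether log R differs from zero across plants. R under one means methylation promotes activity, and R over one means it inhibits activity. Similar shifts with the inactive constructs suggest binding interference.

This explanation rests on sparse evidence, and your DRM2 might simply be weak. Save scrambled and targeted patches for bisulfite sequencing to find out. If baseline methylation is near its ceiling, try adding it in S. cerevisiae, which starts with none, although failure there cannot exclude a plant response.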